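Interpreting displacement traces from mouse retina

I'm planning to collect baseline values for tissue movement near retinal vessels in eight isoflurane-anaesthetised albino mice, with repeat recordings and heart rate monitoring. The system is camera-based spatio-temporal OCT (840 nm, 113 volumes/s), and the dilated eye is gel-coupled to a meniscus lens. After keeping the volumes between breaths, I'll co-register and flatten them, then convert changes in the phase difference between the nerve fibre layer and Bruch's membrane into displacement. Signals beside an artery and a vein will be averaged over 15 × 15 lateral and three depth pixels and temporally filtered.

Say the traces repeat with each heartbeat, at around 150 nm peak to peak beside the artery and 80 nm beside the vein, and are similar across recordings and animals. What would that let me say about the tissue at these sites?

Let's start by turning the displacements back into phase. At 840 nm and a tissue index near 1.38, 150 nm is roughly 3 radians and 80 nm roughly 1.7. A mouse heart gives us around 12 to 16 volumes per beat, so we sample the waveform adequately and the steps between volumes should unwrap comfortably.

Could noise or residual eye motion produce that much? Subtracting the phases of two layers in the same volume removes their shared axial movement, and we then average 675 pixels. Even allowing for correlated pixels, random error should be roughly nanometres to a few tens of nanometres in well-reflecting layers. Bulk motion can follow the heartbeat, but after registration its residue would need to reach radians and reproduce the same artery and vein difference across eight animals. That is unlikely.

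Next we ask what the preparation does to the eye. Isoflurane dilates vessels and lowers blood pressure, and dilating drops can have vascular effects if they include phenylephrine. The gel keeps the cornea wet, but a lens pressing through it could raise intraocular pressure. These can shift the size of a real pulse, so they belong in the definition of our baseline. With light contact and stable heart rates, they give us no reason to reject it.

Finally, our reference is living tissue too. Bruch's membrane sits on a pulsing choroid, so we measure a change in separation and cannot assign all the movement to one layer.

We can therefore say that tissue beside these vessels deforms reproducibly with each heartbeat, with the nerve fibre layer moving relative to Bruch's membrane by about 150 nm beside the artery and 80 nm beside the vein. Those are reasonable baseline values for albino mice under this protocol. Converting them to stiffness would require knowing the local driving pressure.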